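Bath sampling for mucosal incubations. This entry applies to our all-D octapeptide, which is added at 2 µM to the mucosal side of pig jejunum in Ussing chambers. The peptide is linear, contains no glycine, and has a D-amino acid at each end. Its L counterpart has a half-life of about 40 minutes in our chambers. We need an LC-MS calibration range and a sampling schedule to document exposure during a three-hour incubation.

Plan for most of this peptide to survive.

1. Confirm the terminal residues on the synthesis report. Extra caution is needed when an all-D peptide ends in unblocked glycine, which has no D form and can still be removed by brush-border peptidases. Such a peptide may last only about twice as long as its L counterpart. Ours has D-residues at both ends, so that estimate does not apply.

2. Prepare the usual standards, covering 0.2 to 2.5 µM in bath buffer, and quench them like the samples. Concentrations should stay near the dose, so this range leaves ample room.

3. Sample at dosing and then hourly. With no rapid decline expected, crowded early time points would add little.

4. Include the normal tissue-free chamber, because even a peptide that resists enzymes can stick to the apparatus.

5. Compare the first and last samples of the first run. Stability findings for D-peptides differ among laboratories, so verify recovery in your own tissue. If it is high, keep this schedule.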